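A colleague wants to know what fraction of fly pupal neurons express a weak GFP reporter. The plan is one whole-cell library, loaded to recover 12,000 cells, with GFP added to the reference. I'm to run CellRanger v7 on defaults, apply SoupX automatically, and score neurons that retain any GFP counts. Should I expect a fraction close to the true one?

This is a faint signal scored after a subtraction, and the amount subtracted is learned from items that a machine has accepted as real. If some hold only background, the learned amount can be too large, and faint signals are easily wiped out.

For me those items are barcodes. Empty ones among the called cells would probably push SoupX upward, turning neurons with one or two true GFP molecules into negatives. Dropout already makes my fraction low, and this could make it lower still.

I can't predict whether this library will be affected, but CellRanger v7 can call thousands of surplus low-UMI barcodes, enough to inflate the contamination estimate severalfold. If calls far exceed 12,000 and the log UMI histogram has a second, lower hump, I'll set `--force-cells=14400`, or higher if needed to keep some of that hump in view. I'll cut at this library's dip, after checking that the barcodes beneath lack their own markers. Then I'll recluster, re-estimate using the full raw matrix, and confirm stability at nearby caps before scoring GFP.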